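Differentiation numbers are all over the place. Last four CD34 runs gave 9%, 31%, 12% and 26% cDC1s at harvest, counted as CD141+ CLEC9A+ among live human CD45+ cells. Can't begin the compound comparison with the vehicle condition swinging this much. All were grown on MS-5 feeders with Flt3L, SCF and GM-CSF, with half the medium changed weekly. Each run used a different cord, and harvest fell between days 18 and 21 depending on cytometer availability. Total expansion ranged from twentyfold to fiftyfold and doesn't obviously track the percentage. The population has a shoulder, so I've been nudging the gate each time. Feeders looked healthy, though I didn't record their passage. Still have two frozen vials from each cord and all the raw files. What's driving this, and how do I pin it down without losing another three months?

My best bet is cord variation, which can easily produce a threefold spread, with gate nudging adding to it. Feeder condition and harvest day come next. All four changed or could have changed together, but reanalysis and one three-week experiment should largely separate them.

1. Reanalyse the files this week, blinded, with one gating rule anchored to internal negatives. If the spread collapses, gating was the main problem. If the ranking holds with and without the shoulder, the difference is probably biological.

2. Thaw one vial per cord and run all four together in triplicate, using identical seeding densities, one recorded low feeder passage and the same serum and cytokine lots. If the old ranking returns, it's the cords. If they converge or reshuffle, suspect culture conditions and bank a single feeder batch.

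3. Harvest parallel wells on days 18 and 21 to measure the timing effect, then fix the day and book the cytometer ahead. Add XCR1 or CADM1 and a CLEC9A fluorescence-minus-one control to help resolve the shoulder, plus counting beads for cDC1 yield per input cell. A shoulder lacking XCR1 or CADM1 might be Fc receptor binding, which that control cannot reveal and a routine block may not stop. To check, block one aliquot with human IgG plus a commercial Fc blocker and see whether the shoulder drops while the bright cells hold.

You don't need identical baselines to start the compounds. If replicate wells agree, compare each compound with its own cord's vehicle across at least four cords, using the remaining vials. If replicates disagree, fix feeder uniformity and edge evaporation first. For a longer campaign, bank a large pretested CD34 pool.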